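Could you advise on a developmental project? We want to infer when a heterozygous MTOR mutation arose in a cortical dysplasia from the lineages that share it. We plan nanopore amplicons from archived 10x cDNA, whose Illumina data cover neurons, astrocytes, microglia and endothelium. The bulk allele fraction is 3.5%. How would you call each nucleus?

Your inference turns on presence or absence, so a few detections can change a whole group's status. With enough observations, small error rates will supply those detections. Wildlife surveys overstate occupancy this way, as an old dropping judged fresh or a call from beyond the boundary puts an animal in an empty plot.

Your empty plots are lineages without the variant. Even consensus reads with valid barcodes can populate them with mutants, possibly through PCR chimeras or tag errors. You would then date the mutation too early.

Alongside barcode-only calls, make strict calls requiring each barcode and unique molecular identifier pair to occur in the Illumina alignments to MTOR. Check both against roughly 3.5–7% mutant. Infer shared lineages only from strict calls, leaving sparsely genotyped ones unresolved, and save permissive calls for expression within carrier types. Labs disagree about microglia, and a very early mutation could include them. If they remain mutant under strict calling, genotype single-nucleus DNA before filtering them out.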